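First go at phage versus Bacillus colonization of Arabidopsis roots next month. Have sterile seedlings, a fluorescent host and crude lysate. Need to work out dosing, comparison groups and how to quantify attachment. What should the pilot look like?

I'd test prevention first, adding phage and bacteria together. Put week-old seedlings in 24-well plates with 1 mL half-strength MS and washed bacteria at 10^6 CFU/mL. Filter, buffer-exchange and titer the lysate, since spent broth affects roots and bacteria.

Use six seedlings per group:

- Give three groups bacteria plus phage at MOIs of 0.1, 1 and 10.
- Give two control groups bacteria plus an equal volume of buffer or heat-killed phage. Use buffer as the baseline. Heated stock can itself increase biofilm, though not in every system, so check it against buffer too.
- Include phage-only and untreated seedlings to check plant effects and sterility.

After 24 hours of gentle shaking, rinse three times. Image two roots per group, and homogenize four for CFU per centimeter, pelleting and washing cells to limit killing during plating. Plate the medium too, to distinguish reduced attachment from overall killing.

Check beforehand that the phage infects in MS.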